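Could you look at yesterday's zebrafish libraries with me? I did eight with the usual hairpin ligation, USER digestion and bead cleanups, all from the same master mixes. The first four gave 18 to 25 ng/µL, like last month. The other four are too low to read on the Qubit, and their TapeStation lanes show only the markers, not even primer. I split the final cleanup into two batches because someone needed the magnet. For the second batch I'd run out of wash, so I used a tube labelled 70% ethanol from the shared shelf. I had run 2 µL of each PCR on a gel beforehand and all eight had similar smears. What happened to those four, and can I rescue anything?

The shared ethanol was almost certainly too dilute or mislabelled, so the DNA came off the beads during washing. Your gel shows that all eight PCRs worked.

1. If you kept the washes, your libraries are probably there. Add 0.1 volume of 3 M sodium acetate, glycogen and 2.5 volumes of ethanol, precipitate, then repeat the cleanup.
2. If you kept the beads, elute again, though expect little. Any saved binding supernatant is also worth recleaning.
3. Otherwise, amplify leftover USER-treated ligation, or give any remaining PCR product 4 to 6 cycles. Reamplifying the blank eluates is a last resort because complexity will be poor.

To confirm, weigh 1 mL of the suspect wash, which should be about 0.88 g (water is 1.00 g). Use fresh 80% ethanol next time, and keep washes until you've quantified.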